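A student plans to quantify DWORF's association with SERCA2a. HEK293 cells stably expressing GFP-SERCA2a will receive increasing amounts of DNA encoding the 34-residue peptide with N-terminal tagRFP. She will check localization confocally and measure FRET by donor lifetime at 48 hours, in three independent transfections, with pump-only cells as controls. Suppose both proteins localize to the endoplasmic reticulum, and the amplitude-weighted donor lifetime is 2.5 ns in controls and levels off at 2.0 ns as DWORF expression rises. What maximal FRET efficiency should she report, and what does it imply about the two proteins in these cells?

FRET gives an excited donor an extra route for losing energy, which shortens its lifetime. Amplitude-weighted lifetimes are the appropriate ones for calculating average efficiency, so E = 1 − (2.0/2.5) = 0.20.

Since both proteins occupy the same membrane, could crowding alone produce this transfer? Random encounters would give FRET that keeps rising, roughly in proportion to acceptor density over this range. Here the lifetime levels off while DWORF expression continues to rise, as expected when a limited number of binding sites fill. Crowding is therefore unlikely to contribute much.

Transfer requires the fluorophores to be within roughly 10 nm, far closer than confocal colocalization can establish. The efficiency is averaged over all donors and depends on tag separation, orientation and acceptor maturation, so it is not the percentage of pumps bound.

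She should report a maximal FRET efficiency of 20%, indicating that DWORF associates closely and saturably with SERCA2a, consistent with a complex in the endoplasmic reticulum of these cells.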